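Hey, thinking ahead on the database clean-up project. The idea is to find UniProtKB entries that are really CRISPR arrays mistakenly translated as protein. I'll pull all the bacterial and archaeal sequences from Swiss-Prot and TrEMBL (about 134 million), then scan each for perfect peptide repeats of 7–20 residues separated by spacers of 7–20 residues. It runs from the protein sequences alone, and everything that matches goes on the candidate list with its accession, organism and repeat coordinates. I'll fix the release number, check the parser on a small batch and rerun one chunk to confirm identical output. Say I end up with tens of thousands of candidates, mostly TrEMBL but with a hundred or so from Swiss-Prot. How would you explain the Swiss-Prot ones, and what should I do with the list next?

The Swiss-Prot hits are most likely real proteins with ordinary repeats, and many of the TrEMBL hits, quite possibly most, will be too. Treat the list as a first filter, and check the underlying DNA before calling any entry spurious.

A translated CRISPR array can produce your pattern, but so can any protein with a conserved motif alternating with a more variable stretch. Your limits allow periods of 14–40 residues, which takes in many TPR, ankyrin and leucine-rich repeats, along with repetitive adhesins, cell-wall-binding proteins and ice-nucleation proteins. Requiring perfect matches doesn't remove them, because recently duplicated units easily share seven identical residues. Across 134 million sequences, a false-positive rate of just 0.01% would give about 13,000 hits.

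Swiss-Prot is your warning here. Its entries are manually reviewed and mostly have experimental or family support, so few should be mistranslated arrays. A hundred hits among a few hundred thousand prokaryotic entries is roughly 0.03%, and the same rate in TrEMBL would yield tens of thousands without any CRISPRs at all. The databases differ in composition, so that is only a rough comparison. Your parser check and rerun confirm that the code works, but can't tell these sources apart.

Next, map each candidate to its genome and run an array finder such as CRISPRCasFinder on the coding region and its flanks. Look for near-identical DNA repeats matching known CRISPR repeats, separated by unrelated spacers of similar length. An array continuing beyond the predicted gene is strong evidence, and nearby cas genes add support, although orphan arrays exist. Established protein domains, similar sequences in the supposed spacers, or proteomic evidence favour a real protein.

Inspect the Swiss-Prot hits by hand and use the confirmed proteins as negative controls, with translated known arrays as positives. Propose for removal only the entries that pass the DNA check.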